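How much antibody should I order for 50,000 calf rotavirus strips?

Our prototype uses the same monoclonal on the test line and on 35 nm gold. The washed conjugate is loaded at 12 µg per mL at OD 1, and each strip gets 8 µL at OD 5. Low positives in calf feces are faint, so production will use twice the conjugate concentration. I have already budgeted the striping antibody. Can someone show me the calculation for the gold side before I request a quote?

Nominal antibody per strip is loading × OD × volume in mL. Your prototype takes 12 × 5 × 0.008 = 0.48 µg, or 24 mg for the run. Doubling makes that 48 mg before losses, but hold the order, because you could be paying for fainter lines.

Your detector reaches the virus first and may occupy the epitopes that the identical capture antibody needs. Labeled virus then flows past. Heavier coating and extra gold can each do this, even with washed conjugate and a multivalent virus. The mechanism is inferred from limited evidence, and experience varies between labs. Some assays prefer about OD 0.5, whereas others gain until background intervenes around OD 4–6. Settle your recipe this way:

1. Add increasing antibody to OD 1 gold, then add salt. Find the lowest loading that holds A540/A620 near the unaggregated value of about 3.
2. Conjugate at 0.5, 1, 1.5 and 2 times that amount, making sure you also have levels on either side of 12 µg/mL. Block, wash and inspect the spectra for aggregation.
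3. Keeping 8 µL per strip, try each batch at OD 0.5, 1, 2, 4, 6 and 8. Do the full cross, since varying one factor can miss the best pairing.
4. Read line and background on at least duplicate positives and blanks, including a low positive in calf feces. Fading with increasing detector points to masking.
5. Select the darkest line from a stable conjugate with clean blanks, and test further out if the winner is on a boundary.
6. Try extra capture antibody or a different running buffer if needed, then compare detection limits against the prototype using replicated serial dilutions.

Your order in mg is then the chosen loading × chosen OD × 0.008 × 50, plus your process losses. Revise the striping budget too if you changed the capture line.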